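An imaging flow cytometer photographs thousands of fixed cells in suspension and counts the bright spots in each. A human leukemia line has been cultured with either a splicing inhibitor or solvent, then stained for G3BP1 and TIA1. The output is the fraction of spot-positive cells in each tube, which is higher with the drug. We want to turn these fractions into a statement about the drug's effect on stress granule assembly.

A cell scores positive if it has canonical granules or other puncta sharing their markers. Write F = sc + p, where s is the fraction of cells under sufficient stress, c is the fraction of those able to assemble granules, and p is the fraction carrying only other puncta.

Without a stressor, s is near zero, so F ≈ p. The quantity we want, c, drops out however many cells we acquire. F can therefore rise even while c collapses.

To recover c, drive s toward one. Run solvent and drug, each with and without arsenite (0.25 mM, final 30 min), and confirm increased eIF2α phosphorylation. Now F ≈ c + p.

To separate out p, check spots for eIF3b, eIF4B and RPS6, and test cycloheximide (100 μg/ml, 30 min) and ISRIB pretreatment (5 μM, 3 h). Weigh these together. Puncta failing them all, as madrasin's do, are only "stress-like".

Counting canonical granules in the challenged tubes then estimates c. Expect sustained splicing inhibition to lower it sharply, but titrate, because the evidence comes mainly from one cancer line.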